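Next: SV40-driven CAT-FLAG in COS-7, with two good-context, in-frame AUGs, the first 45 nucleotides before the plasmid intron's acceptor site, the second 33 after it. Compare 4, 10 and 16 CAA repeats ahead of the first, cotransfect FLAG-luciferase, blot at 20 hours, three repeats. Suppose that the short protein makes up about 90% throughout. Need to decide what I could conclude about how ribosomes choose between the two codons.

Let's draw the transcript before we draw any ribosomes. We have the cap, the splice donor, the intron, the acceptor and then the rest of CAT. The second AUG lies 33 nucleotides beyond the acceptor, safely in the exon. The first lies 45 nucleotides before it, and since ordinary plasmid introns are longer than that, it sits inside the intron. The CAA repeats just ahead of it are presumably there too.

Now we splice. The first AUG and the repeats disappear, and our second AUG becomes the first one a scanning ribosome meets. All three constructs give the same mature mRNA, encoding only the short protein. The long protein, 26 residues or roughly 3 kDa larger, needs a transcript that retains the first AUG, most simply an unspliced one.

Could this be just a minor contribution? We would need most translated RNA to retain the intron for the ratio to mainly reflect codon choice, yet expression plasmid introns are normally removed efficiently. Our insertions could impair splicing, but they probably lie upstream of the branch point and leave the acceptor intact. Moreover, a good-context first AUG should capture most scanning ribosomes, so 90% bypass would be surprising, whereas 90% short protein from predominantly spliced RNA is unremarkable. A cryptic promoter could add short transcripts, but we don't need one to explain the result. Luciferase cannot distinguish any of these RNAs.

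So we could conclude essentially nothing about how ribosomes choose between the codons. The likeliest reading is that splicing removes the first AUG, and the ratio stays flat because it also removes the feature we varied. We should check with RT-PCR across the intron and sequence the junction. Then we should repeat the series with the intron deleted or both AUGs placed downstream of it, verifying the 5′ ends, or transfect capped, polyadenylated transcripts made in vitro.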